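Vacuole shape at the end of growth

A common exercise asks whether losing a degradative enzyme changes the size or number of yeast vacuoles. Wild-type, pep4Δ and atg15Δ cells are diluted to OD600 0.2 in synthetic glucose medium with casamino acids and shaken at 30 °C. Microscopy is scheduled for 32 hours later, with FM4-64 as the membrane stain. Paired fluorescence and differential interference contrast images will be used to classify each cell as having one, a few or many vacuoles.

The chase must suit both the age and the genotype of the culture. FM4-64 reaches the vacuole by way of endosomes, and this traffic slows as cells enter stationary phase. Wild type then requires about 3 hours, compared with half an hour during exponential growth. Many pep4Δ and atg15Δ cells still show peripheral and punctate fluorescence at 3 hours, which is easily misclassified as fragmentation.

Label for 5 minutes at 2 µM, using cell-free spent medium throughout as a precaution against disturbing membrane protein turnover. In a preliminary run, examine each strain after 3, 4 and 5 hours. Score clear rims and residual surface or punctate label, and select the first time at which rims reliably agree with the contrast image.

Then schedule backwards. Wild type is pulsed at hour 29, whereas a mutant needing 5 hours would be pulsed at hour 27, alongside a second wild-type sample.

Three hours is a working figure drawn from limited observations, and longer chases are not proven to succeed in the mutants. Where labelling stays partial, report its frequency and classify vacuoles from the contrast images.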